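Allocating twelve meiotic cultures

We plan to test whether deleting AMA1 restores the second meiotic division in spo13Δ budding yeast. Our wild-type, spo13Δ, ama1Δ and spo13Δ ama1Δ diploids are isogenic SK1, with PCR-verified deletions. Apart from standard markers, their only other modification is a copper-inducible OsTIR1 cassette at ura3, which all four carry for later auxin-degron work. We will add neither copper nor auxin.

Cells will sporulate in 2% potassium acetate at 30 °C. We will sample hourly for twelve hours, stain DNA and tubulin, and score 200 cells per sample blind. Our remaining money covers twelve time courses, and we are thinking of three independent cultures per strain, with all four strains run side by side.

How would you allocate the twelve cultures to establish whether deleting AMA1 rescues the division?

A real rescue should be a large effect. Most spo13Δ cells divide once and stop at two nuclei, so you are looking for four-nucleate cells to rise from near zero to perhaps tens of percent. With 200 cells, the counting error on a sample is at most about 3.5 percentage points. Even if independent cultures vary by ten points, three per strain give a standard error on the difference of about eight, enough to see a rescue of thirty or forty. A rescue of only a few points would remain uncertain.

Hourly sampling could miss the second division in any one cell, since it lasts well under an hour. But even SK1 cultures spread their divisions over a couple of hours, so you should catch meiosis II spindles, and four-nucleate cells accumulate afterwards. Twelve hours also leaves several hours of slack beyond normal completion.

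Deleting AMA1 impairs meiotic exit and spore formation, which would confound a count of asci. You are scoring DNA and tubulin, so you don't depend on spores, and two spindles in one cell will help distinguish a true second division from fragmented nuclei. The ama1Δ single mutant shows what two divisions look like without Ama1, while the wild type shows that each run sporulated properly. Both earn their cultures.

The OsTIR1 cassette is very unlikely to matter. The copper promoter can leak, and OsTIR1 can degrade some tagged proteins without added auxin, but none of your strains has a degron-tagged protein. All four also carry the same cassette, so any small burden is shared.

Go ahead with three independent cultures per strain, run as three sets of all four side by side. Compare the fraction reaching four nuclei in the double mutant with that in spo13Δ, treating the culture as the replicate. I am confident this is the right use of the twelve.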